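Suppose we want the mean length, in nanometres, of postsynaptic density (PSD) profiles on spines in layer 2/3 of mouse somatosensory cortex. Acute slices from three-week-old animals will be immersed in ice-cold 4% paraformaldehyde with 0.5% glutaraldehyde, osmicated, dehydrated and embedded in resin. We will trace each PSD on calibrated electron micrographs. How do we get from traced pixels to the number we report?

A profile of length L, imaged at p nanometres per pixel, gives a trace n = L/p pixels long. Its length in the section is therefore np.

Preparation comes before imaging, so expressing that length on the scale of high-pressure frozen tissue takes one more term: L(frozen) = s × np, where s is the frozen-to-fixed ratio for the structure traced.

For spine heads, s can matter. In slices like these, heads come out roughly a fifth narrower after fixation and dehydration than after freezing, and which size is closer to life is unsettled. Labs' results vary, so a conclusion that changes when heads are scaled calls for a check against one's own frozen tissue.

Here, however, we are tracing only PSDs, whose lengths show no detectable difference between the preparations. Whatever makes the heads differ, we can take s = 1, and the expression reduces to np. Borrowing the head factor would simply inflate the answer.

Multiply each trace by the pixel size, average within each mouse and then across mice, and report the result uncorrected.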